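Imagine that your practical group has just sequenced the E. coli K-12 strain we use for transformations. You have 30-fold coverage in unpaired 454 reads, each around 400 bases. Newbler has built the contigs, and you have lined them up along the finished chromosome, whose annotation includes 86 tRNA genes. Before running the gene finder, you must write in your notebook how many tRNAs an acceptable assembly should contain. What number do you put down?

Cross off every tRNA in a long repetitive tandem array or an rRNA operon, including the first copy. Your reads cannot bridge those repeats, so contigs stop there and the fragments are often discarded during ordering. You might imagine each array shrinking to one gene, but usually all of it disappears. That leaves about half, so write down 46, give or take seven. This margin is only a rule of thumb, which you should test on trusted assemblies made the same way. Would doubling your coverage help? No, because the reads would still be too short.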